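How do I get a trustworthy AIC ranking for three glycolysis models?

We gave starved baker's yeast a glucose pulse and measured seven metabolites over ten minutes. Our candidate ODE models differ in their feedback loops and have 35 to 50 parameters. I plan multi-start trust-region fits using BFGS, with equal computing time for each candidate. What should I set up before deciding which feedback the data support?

Such curves come from many enzymes acting together, so they leave many parameter combinations poorly determined. AIC assumes you have nevertheless found each model's maximum likelihood, and a missed optimum can reverse your ranking.

Make each step in the gradient–Newton plane. The full exact subproblem solver sounds safer, but usually finds the best fit less often per gradient evaluation, probably because it is more exposed to errors in the BFGS matrix.

Using the bound-scaled gradient ĝ and Hessian H, orthonormalize ĝ and −H⁺ĝ into Q. Minimize ĝᵀQq + ½qᵀQᵀHQq within the trust radius, then unscale Qq. At a bound, choose the best predicted of the truncated, reflected and constrained gradient steps.

This advantage has not appeared in every lab, so try both solvers on shared starts for each candidate. Tally finishes within two negative log-likelihood units of that candidate's best pooled fit, both outright and per gradient evaluation. Keep the plane unless the exact solver is clearly ahead. Calculate AIC once independent starts repeatedly reach each model's best value.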